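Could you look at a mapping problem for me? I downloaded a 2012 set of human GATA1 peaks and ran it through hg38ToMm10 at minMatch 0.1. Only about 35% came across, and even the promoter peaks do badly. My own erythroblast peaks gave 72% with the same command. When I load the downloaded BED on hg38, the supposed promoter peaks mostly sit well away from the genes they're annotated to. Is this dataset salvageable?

Yes, very likely. The coordinates are almost certainly from an older assembly, since hg38 wasn't released until December 2013. A 2012 dataset is probably hg19, or possibly hg18. LiftOver doesn't check the assembly, so it has been mapping the wrong stretches of hg38. That explains both the displaced promoters and the 35%, which is about what random human intervals would give. Your own 72% suggests that the command is fine.

Look for the build in the GEO record or the paper's methods, then confirm it by loading the untouched BED on hg19 and hg18. On the right one, the promoter peaks will sit on their annotated genes. Check several chromosomes, because the offsets vary. For a stronger test, extract 100 bp around the summits from each candidate build and look for the GATA motif, which should be strongly enriched only in the correct one.

Next, lift the original file to hg38 with hg19ToHg38 (or hg18ToHg38) at the default minMatch of 0.95, which should keep nearly all the peaks. Then run your hg38ToMm10 command at 0.1 as before. You could go directly from hg19 to mm10, but going through hg38 puts both datasets through the same cross-species chain. Give each peak a unique name so you can track losses, and if it is a narrowPeak file, lift the summits separately, because the summit offset column isn't updated.

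I'd expect the rate to rise to somewhere near yours, with promoters doing best. Peak width and calling threshold can leave a gap, so use equal-width windows around the summits when comparing the sets. Discard the earlier mouse coordinates, including those that appeared to map successfully.

If neither build fits, get the raw reads from SRA, align them to hg38 and call peaks with your own pipeline. That is also the better route if you want to compare signal strength with your erythroblast data.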